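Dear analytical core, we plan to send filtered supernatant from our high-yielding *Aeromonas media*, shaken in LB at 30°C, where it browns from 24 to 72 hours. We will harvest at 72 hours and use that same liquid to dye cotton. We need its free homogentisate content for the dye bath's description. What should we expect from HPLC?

Thanks for the details. Measuring an intermediate only at the end usually gives us pause, because it may have come and gone. Blood progenitors in dog stem cell cultures, for instance, can disappear while other blood cells are still accumulating. Likewise, homogentisate peaks at first browning and then falls, probably through oxidation, so late samples can conceal a pigment's origin.

For that loss to mislead you, your question would have to concern what the culture made earlier. You are asking what goes into the dye bath, and any homogentisate already lost is truly absent from it.

Expect little or none. Harvest at 72 hours as planned, add 100 µL of glacial acetic acid per mL to our portion, centrifuge it and send it frozen. We will report the concentration or our detection limit.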